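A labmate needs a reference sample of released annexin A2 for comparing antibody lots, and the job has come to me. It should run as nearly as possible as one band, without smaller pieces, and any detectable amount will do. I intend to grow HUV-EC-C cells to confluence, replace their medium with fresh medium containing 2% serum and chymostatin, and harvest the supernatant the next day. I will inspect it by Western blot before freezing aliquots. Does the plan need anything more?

Bands in a supernatant blot reflect what the cells release and what proteases do to it before harvest. With annexin A2, that can mean fragments running below the 36 kDa protein. Which treatment clears them depends on the fraction collected and on how the cells were handled.

The troublesome case is the surface of these cells. Two protease activities there make fragments of almost the same size, so one inhibitor leaves cleaved protein. If I were stripping with EGTA and collecting the newly displayed pool, I would need α2-antiplasmin as well as chymostatin.

But my cells get only a medium change, and my sample is the supernatant. In unstripped HUV-EC-C cultures, chymostatin alone leaves that fraction almost free of fragments. Whatever remains clipped on the cells stays in the flask. Nor is the surface recipe a safer choice, since with stripped cells it increases one fragment near 33 kDa in the medium. Any effect of my treatment on the quantity released is harmless, because nobody will calculate a secretion rate from this sample.

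So the procedure is simple. First, I will feed the confluent cells medium containing 2% serum and 30 µM chymostatin and leave them for 24 hours. Second, I will collect the medium onto ice and spin out loose cells, so that their contents do not contribute. Third, I will make fresh lysate as my 36 kDa reference. Fourth, I will blot the two side by side with a C-terminal antibody, which sees the short forms too, and include unused medium to show any background from the serum. I will look at the position and sharpness of the band as well as its strength before freezing the aliquots.

The plan stands, and I am setting up the flasks with chymostatin as the only inhibitor.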